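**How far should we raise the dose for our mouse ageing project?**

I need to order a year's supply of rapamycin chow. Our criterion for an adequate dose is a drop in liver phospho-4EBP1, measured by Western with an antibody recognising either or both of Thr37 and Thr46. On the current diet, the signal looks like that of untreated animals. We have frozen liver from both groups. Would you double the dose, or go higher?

**Best answer**

I would hold the order until you know whether the present dose already works. Rapamycin may deplete doubly phosphorylated 4EBP1 while the singly phosphorylated protein accumulates. Your antibody sees both, so increasing the dose until the band fades could expose the mice to needless side effects. Support for this comes from limited cell culture work, but your frozen livers let you check it.

1. Digest 100–200 µg of protein per liver with trypsin, leaving both sites on one peptide.
2. Add fixed amounts of isotope-labelled single, double and unmodified reference peptides, and desalt.
3. Enrich the phosphopeptides on beads coupled to your Western antibody. Enrich the reference with a separate antibody.
4. Identify and measure each peptide and its labelled partner by MALDI. The second phosphate adds 79.97 Da.
5. For each form, divide the treated endogenous/standard ratio by the untreated one, then by the reference peptide's fold change.

Avoid comparing single and double peak heights, since capture and ionisation can differ. A clear fall in the double form means this diet already affects 4EBP1. If neither form moves, check drug exposure and pilot other doses before buying.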